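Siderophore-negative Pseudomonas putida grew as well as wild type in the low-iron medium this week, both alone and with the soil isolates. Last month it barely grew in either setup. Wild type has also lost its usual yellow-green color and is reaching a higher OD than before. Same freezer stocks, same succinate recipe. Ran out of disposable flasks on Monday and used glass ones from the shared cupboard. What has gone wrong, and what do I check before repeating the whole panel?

The glass flasks have almost certainly added iron. Iron represses pyoverdine, the yellow-green siderophore, raises the wild type's yield and lets the mutant grow without it. Shared glassware easily carries enough to do all three.

Before repeating the panel, split one batch of medium between new disposable flasks, cupboard glass and acid-washed glass, plus plastic with 10 to 20 µM ferric chloride. Loosely capped 50 mL polypropylene tubes holding 5 to 10 mL will do if you have no flasks. Inoculate washed wild type and mutant separately at about OD 0.01, and read growth and supernatant fluorescence (excitation 400 nm, emission 460 nm) after 24 hours. Plain plastic should restore last month's result, while cupboard glass should resemble the added-iron control.

If the mutant still grows in plastic and wild type stays colorless, the iron is in the medium, so check the water, reagent lots and storage bottle. If the color returns but the mutant still grows, restreak it and check its genotype.

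For the panel, go back to plastic, or soak dedicated glassware overnight in about 1 M HCl and rinse thoroughly with ultrapure water. Treat the medium bottles the same way, and grow precultures in low iron, since stored iron supports several divisions. Treat this week's data as iron-replete, and use wild-type color as a check on each future run.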